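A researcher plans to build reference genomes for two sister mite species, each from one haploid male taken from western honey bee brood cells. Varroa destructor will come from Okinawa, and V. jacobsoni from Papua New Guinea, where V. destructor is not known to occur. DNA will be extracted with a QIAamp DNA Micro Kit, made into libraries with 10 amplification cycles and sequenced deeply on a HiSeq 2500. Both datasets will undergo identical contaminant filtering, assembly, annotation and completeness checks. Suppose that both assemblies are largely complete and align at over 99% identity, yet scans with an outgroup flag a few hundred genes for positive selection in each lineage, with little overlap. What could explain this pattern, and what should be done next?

Since these mites look so alike and share a host here, it is fair to wonder whether both specimens could be one species. Geography makes that unlikely: V. destructor is the expected mite on western honey bees in Okinawa and isn't known from Papua New Guinea. Identity above 99% is also reasonable for recently separated sisters. Matching the mitochondrial cox1 sequences already in your reads to references will confirm the names at almost no cost.

Sequence errors deserve a look because each gene carries few real differences. However, deep coverage of haploid males after only ten amplification cycles should give very accurate consensus bases. Misaligned exons or imperfect gene models are more likely to create individual false hits, so the lists need curation.

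The likeliest reading is that you have two correctly named species that have accumulated different protein changes since separating, with the flagged genes being candidates for lineage-specific adaptation. Little overlap is unsurprising: two independent lists of 300 among roughly 10,000 genes would share only about nine. It therefore doesn't by itself show contrasting selective pressures. Nor can the changes be assigned to the move onto western honey bees, which is far more recent than the species split.

Next, inspect the candidate alignments and their read support, and compare the functions represented in each list. Then resequence populations of both species, including mites from Apis cerana, to establish which changes are fixed, distinguish positive selection from relaxed constraint, and test for any association with host.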